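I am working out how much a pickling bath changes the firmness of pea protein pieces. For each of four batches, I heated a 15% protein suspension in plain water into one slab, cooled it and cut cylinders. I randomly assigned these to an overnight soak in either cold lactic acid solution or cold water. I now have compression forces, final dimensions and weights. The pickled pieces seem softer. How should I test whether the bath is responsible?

An ordinary paired comparison will answer this. Acid can distort hardness comparisons when it goes in before heating, because the weakly gelled suspension holds air that then coarsens into voids. Your acid arrived after the slabs had set and cooled, so it could not have influenced air retention during cooking.

Divide each peak force by the cylinder's cross-sectional area after soaking. Calculate the mean acid-minus-water difference for each slab, and run a paired t-test across the four batches. Attribute a clear difference to the bath, and report weight changes alongside it.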